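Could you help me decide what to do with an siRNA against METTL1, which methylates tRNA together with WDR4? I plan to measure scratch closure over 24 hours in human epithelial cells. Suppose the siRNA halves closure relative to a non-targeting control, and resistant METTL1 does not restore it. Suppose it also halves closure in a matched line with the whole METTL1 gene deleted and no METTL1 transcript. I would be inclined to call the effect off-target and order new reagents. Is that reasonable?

Yes, on those results the effect is off-target. A failed add-back can mislead when the target is one subunit of an obligate complex. In embryonic mouse cortical neurons, for example, resistant ADAT3 corrects a true Adat3 knockdown defect only when ADAT2 is supplied too. If the failed rescue were your only evidence, I would ask for a group expressing METTL1 with WDR4.

Your deletion line settles the matter, though. Those cells contain no METTL1 transcript to silence, yet the siRNA would be slowing them just as much. It must be acting through something else, and adding WDR4 to the rescue could not change that conclusion.

Proceed in the ordinary way. Order two or three siRNAs with unrelated seed regions and confirm that each depletes METTL1 in the parental cells. Run them through the scratch assay in both lines, each with its own non-targeting control, and keep those that leave the deletion line unaffected.

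Retire the original siRNA, and do not cite its closure defect as evidence of METTL1 function.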